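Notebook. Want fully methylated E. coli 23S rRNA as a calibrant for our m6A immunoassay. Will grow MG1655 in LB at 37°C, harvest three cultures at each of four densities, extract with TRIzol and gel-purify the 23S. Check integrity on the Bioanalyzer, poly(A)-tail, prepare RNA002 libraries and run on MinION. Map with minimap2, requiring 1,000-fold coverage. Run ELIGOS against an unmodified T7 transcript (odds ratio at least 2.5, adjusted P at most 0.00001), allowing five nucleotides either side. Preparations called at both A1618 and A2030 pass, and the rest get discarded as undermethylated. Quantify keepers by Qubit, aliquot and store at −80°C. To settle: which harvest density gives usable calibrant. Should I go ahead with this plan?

The density you choose will depend on what an ELIGOS call means at these two sites. ELIGOS detects excess basecalling errors relative to unmodified RNA, so it works best where a modification reliably confuses the basecaller. Pseudouridine often does, but m6A produces a weaker signal that depends heavily on the surrounding sequence. Neither A1618 nor A2030 lies in the DRACH motif typical of mammalian mRNA, so good performance there need not carry over. A fully methylated site could stay below an odds ratio of 2.5, and extra coverage would only measure that small effect more precisely.

The opposite error is also possible. Where the signal is strong, a partly methylated preparation could pass. Your T7 transcript defines zero methylation, but nothing defines full occupancy. Because wild-type cells should methylate both sites nearly completely under ordinary growth conditions, you risk discarding good RNA and attributing fluctuations around the cutoff to harvest density.

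The other concerns seem smaller. The five-nucleotide window is reasonable because the pore senses several bases together, and the other known 23S modifications lie outside it. Poly(A) tailing enables sequencing without altering these internal sites. Dimethyladenosine in 16S could cross-react with your antibody, but gel purification should remove most of it. Qubit is adequate for RNA mass, although it says nothing about methylation.

I would keep the cultures and purification but make one change: qualify the preparations by nucleoside LC-MS/MS instead of ELIGOS. Use authentic standards, separate m6A from its isomer m2A, which 23S also contains, and look for close to two m6A residues per molecule, roughly 0.26% of adenosines. Then choose a convenient density that meets this criterion and assign the calibrant its measured value. I am confident that the current filter cannot certify full methylation, and I think it likely, though less certain, that several densities will prove usable.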